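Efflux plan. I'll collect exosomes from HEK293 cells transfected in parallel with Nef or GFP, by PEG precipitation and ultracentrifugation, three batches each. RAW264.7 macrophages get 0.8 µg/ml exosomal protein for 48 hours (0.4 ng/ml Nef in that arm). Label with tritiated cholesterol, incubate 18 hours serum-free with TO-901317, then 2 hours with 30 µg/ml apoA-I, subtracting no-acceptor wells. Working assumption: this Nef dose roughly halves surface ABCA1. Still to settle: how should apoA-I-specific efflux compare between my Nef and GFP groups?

ApoA-I-specific efflux should be lower in the Nef group, at roughly half to two-thirds of the GFP value.

Lipid-poor apoA-I takes up cholesterol almost entirely through ABCA1 at the cell surface. TO-901317 activates LXR and induces ABCA1 in both groups, giving a good signal, while 30 µg/ml apoA-I is near saturation and 2 hours is short enough to approximate an initial rate. Efflux should therefore track surface ABCA1 fairly closely. If that is halved at the time of the assay, efflux should fall by a similar amount, though exact proportionality isn't guaranteed.

Could the exosomes themselves, or reagent carried over from transfection, shift efflux? They might move the baseline relative to untreated macrophages. However, both preparations come from the same cell line, transfected in parallel, isolated identically and dosed at equal protein, so those effects are shared. To conceal or mimic a twofold change, carryover would have to differ substantially and consistently between arms across three batches, and nothing in this design suggests that. GFP exosomes are the right comparator.

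For each well, calculate percentage efflux as medium counts divided by medium plus cell counts, multiplied by 100, then subtract the matching no-acceptor value. This corrects for labelling differences and background release. Treat the three batches as the replicates. As an illustration, if GFP gives 4% specific efflux, Nef should give about 2 to 2.7%.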